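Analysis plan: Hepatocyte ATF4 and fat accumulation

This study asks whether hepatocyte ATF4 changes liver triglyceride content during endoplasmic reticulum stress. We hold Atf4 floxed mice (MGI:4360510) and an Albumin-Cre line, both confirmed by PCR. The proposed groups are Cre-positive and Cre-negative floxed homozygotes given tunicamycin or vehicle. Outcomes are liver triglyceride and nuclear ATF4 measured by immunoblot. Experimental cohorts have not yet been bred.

**Prerequisite.** The proposed contrast requires controls that express ATF4. This allele has been reported to be null without Cre, its cassette having disrupted the exon 1 splice donor. The contrast could therefore be zero however much ATF4 matters. Evidence covers one colony and protein in sensory ganglia only, so we will presume deficiency and test our own livers first.

**Qualification.** We will sequence the insertion junctions and intercross Cre-free heterozygotes, testing the weaned homozygote fraction against 25% and recording eye size, weight and survival. Homozygous and wild-type littermates will receive tunicamycin, with PERK phosphorylation confirming stress.

**Deciding quantity.** Using background-subtracted, loading-normalized ATF4 signals, we will calculate R = induced homozygote mean / induced wild-type mean. Shortfalls will be judged against the spread among wild types. Blank induced wild types invalidate the assay.

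**Decision rules.** Cre cohorts will proceed as proposed if R is near one and phenotypes are normal, subject to confirming protein loss after Cre. Intermediate R adds wild types to every comparison. If R is near zero, we will substitute another validated allele or hepatocyte-targeted knockdown.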